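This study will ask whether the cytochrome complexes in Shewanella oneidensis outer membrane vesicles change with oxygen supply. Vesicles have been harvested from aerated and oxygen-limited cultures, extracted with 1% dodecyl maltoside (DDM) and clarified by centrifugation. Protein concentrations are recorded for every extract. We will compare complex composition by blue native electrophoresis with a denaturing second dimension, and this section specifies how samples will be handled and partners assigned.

Spot patterns arise when complexes migrate intact through the first gel and release their subunits into vertical columns in the second. Directly loaded vesicle extracts can smear, possibly because dissolved lipid survives clarification, and a hidden column could be mistaken for an oxygen effect.

We will therefore dilute each cold extract about tenfold in native buffer with 0.5% DDM and restore its volume on a 100 kDa regenerated cellulose ultrafilter, initially at 3,000 × g. This cutoff holds complexes with little detergent accumulation. Protein will be reassayed, and Coomassie G-250 added at loading to a quarter of the detergent concentration.

Because the evidence is qualitative and limited to one Bacteroidetes species, a pilot will compare equal protein loads of untreated extract, washed extract and extract washed again with 0.1% DDM. Filtrates will be checked for lost cytochromes, and gels for new subcomplexes. Both growth conditions will receive the mildest treatment giving compact spots. Candidate partners will be assigned only from resolved columns, with native masses reported as approximate.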